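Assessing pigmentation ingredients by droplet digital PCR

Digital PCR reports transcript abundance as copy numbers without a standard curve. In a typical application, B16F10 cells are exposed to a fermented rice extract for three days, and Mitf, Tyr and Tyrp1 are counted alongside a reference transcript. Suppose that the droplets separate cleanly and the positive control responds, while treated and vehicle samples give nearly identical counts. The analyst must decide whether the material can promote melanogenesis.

Unchanged counts can originate in the culture itself. Melanocytes in skin receive αMSH and other cues from keratinocytes, and monoculture removes them. A material that enhances those cues may therefore register nothing, however precise the instrument. The positive control is unaffected because it is itself a stimulus. The remedy is to prime the cells with a trace of hormone.

1. Determine the priming dose, on which everything else depends. Test 0.02 to 20 nM αMSH and select the highest concentration that leaves transcripts, tyrosinase activity and melanin unaltered. A provisional value is 0.2 nM. Saturating doses can conceal enhancement.
2. Prepare replicate cultures with vehicle, priming alone, 20 nM αMSH, and each non-toxic extract concentration both primed and unprimed. Keep the solvent constant.
3. Deliver extract and hormone together in phenol red-free medium, and isolate RNA after 72 hours.
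4. Inspect the controls. Priming alone must match vehicle, or its dose must be lowered. The 20 nM control should raise Mitf and Tyr, though not necessarily Tyrp1.
5. Divide target copies by reference copies. For fold change, divide each primed ratio by that of priming alone, and each unprimed ratio by that of vehicle. Test the extract-by-αMSH interaction by two-way ANOVA on the log2 target-to-reference ratios.
6. Verify dose-dependent hits in primed cultures by L-DOPA oxidation at 475 nm and by cellular and secreted melanin at 405 nm, corrected for extract blanks and protein.
7. For a second, possibly less sensitive model, plate HaCaT keratinocytes, add one-fifth as many B16F10 cells the next day, and treat 12 hours later. All primers, including the reference pair, must be verified as mouse-specific.

Material active only after priming is termed a potentiator. Evidence of this dependence is scant and confined to transcripts in one mouse line, so both arms are needed to establish it for a new material. A hit does not demonstrate efficacy in human skin.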